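Ratiometric voltage imaging is meant to read a cell's membrane potential from a sensor's brightness under two excitation wavelengths. Sensor in internal compartments glows at one of them, probably because of acidity, without reporting surface voltage. Whole-cell readings therefore come out too depolarized, and sensor-free blanks cannot correct them. The cure is to measure membrane pixels only.

More generally, a label can sit in two places while its signal is credited to one, and omitting the label reveals nothing about the split.

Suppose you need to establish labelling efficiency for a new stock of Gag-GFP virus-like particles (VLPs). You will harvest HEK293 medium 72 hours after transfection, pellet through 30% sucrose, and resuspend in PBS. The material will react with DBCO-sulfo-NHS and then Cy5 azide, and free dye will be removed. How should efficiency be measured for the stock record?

The tube corresponds to the whole cell, VLPs to its surface, and co-pelleted extracellular vesicles to the glowing compartments. Bulk fluorescence will flatter the VLPs. Shared parent cells do not confer equal reactivity: in this system vesicles can take nearly all the dye, leaving about 5% of VLPs detectably labelled at an average of 900 dyes per particle. Unlike a cell's rim, VLPs cannot be picked out by position, so use their GFP and measure vesicles separately.

1. Count VLPs by fluorescence tracking and all particles by scattering. The vesicle fraction is f = 1 − VLPs/total.
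2. Measure mean dyes per particle, M, subtracting a no-DBCO control.
3. Label vesicles from mock-transfected cells, matching culture history, vesicle concentration and reaction conditions, to obtain dyes per vesicle, E.
4. Estimate dyes per VLP as (M − fE)/(1 − f), propagating replicate errors.
5. Image both colours, and record efficiency as double positives divided by all GFP-positive particles.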